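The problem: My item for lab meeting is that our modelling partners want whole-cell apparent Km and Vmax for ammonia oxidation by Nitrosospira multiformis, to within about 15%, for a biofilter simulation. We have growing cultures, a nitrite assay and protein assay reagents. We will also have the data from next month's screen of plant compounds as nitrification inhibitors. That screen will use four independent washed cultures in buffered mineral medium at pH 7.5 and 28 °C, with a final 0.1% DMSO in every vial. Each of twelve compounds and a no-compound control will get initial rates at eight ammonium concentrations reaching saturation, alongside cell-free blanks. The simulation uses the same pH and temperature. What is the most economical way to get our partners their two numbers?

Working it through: The screen's no-compound controls already provide four independent saturation curves at the simulation's pH and temperature. The question is whether anything between culture flask and fitted curve makes them unsuitable.

Washing removes accumulated nitrite and spent medium. It could also reduce activity, but a dedicated assay would need the same wash, so a separate experiment gains nothing. Buffering and initial rates limit acidification and substrate depletion, while the blanks account for cell-free nitrite. Nitrite is a suitable readout because nearly all the oxidised ammonia ends up there. Eight concentrations reaching saturation in four cultures should give roughly the required precision, provided the lowest fall below Km.

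The cells also meet DMSO, which the biofilter will not contain. Although 0.1% sounds negligible, it is about 14 mM. The actual substrate is free ammonia, only about 2% of total ammonium under these conditions, so solvent could exceed substrate by hundreds of times or more at the concentrations that determine Km. Ammonia monooxygenase is known to accept or be inhibited by many small organic molecules. That does not establish that DMSO affects this strain, and it may well be harmless. However, a competitive inhibition constant as weak as 70 mM would raise apparent Km by 20% while leaving a perfectly normal curve. With solvent in every vial, neither replication nor blanks could reveal that bias.

Testing for it at saturating ammonium alone would miss competition. A full solvent-free curve for each culture adds just 32 vials to the 416 already planned and supplies the wanted numbers directly, whatever DMSO does.

The economical plan is therefore to run that DMSO-free series within next month's screen, using the same washed suspensions, and to assay an aliquot of each suspension for protein so that Vmax has a transferable unit. Each culture should be fitted separately, with means and uncertainty reported for Km as total ammonium at pH 7.5 and Vmax per milligram of protein. This is likely to meet the 15% target without a separate campaign.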